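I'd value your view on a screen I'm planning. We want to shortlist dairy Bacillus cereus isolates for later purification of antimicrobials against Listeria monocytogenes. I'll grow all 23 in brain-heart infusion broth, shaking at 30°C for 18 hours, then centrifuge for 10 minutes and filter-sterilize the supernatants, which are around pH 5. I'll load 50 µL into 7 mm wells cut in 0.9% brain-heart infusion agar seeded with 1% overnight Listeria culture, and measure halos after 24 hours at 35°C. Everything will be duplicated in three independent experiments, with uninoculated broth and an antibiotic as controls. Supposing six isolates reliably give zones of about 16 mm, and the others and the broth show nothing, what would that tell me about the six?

The first alternative I'd consider is acidity, since your supernatants are around pH 5 and the uninoculated broth won't match that. To explain the halos, though, the acid would have to hold the agar at an inhibitory pH about 4.5 mm beyond the well edge. Listeria can grow at pH 5, and 50 µL of mildly acidic liquid will be diluted and buffered by the surrounding brain-heart infusion agar. Your 17 inactive supernatants, at a similar pH, also provide a good comparison, so acid is very unlikely to be responsible.

Nutrient depletion in the spent broth fails for similar reasons: the agar supplies plenty of fresh medium, and the inactive isolates would have used up their broth too. Filtration rules out competition from live Bacillus.

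I'd conclude that the six release a diffusible substance that inhibits your Listeria strain under these conditions, making them a sound shortlist for purification. The halos don't yet tell you whether it is a bacteriocin, a lipopeptide or something else, whether it kills, or whether all six make the same compound. Protease and heat treatments of the supernatants would be a sensible next step in choosing a purification route.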